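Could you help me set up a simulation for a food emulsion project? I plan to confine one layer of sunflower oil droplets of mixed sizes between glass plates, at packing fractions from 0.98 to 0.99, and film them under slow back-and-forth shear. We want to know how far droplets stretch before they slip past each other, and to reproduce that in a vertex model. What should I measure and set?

The setting that matters most is the edge length at which neighbors swap. Princen's rule waits until the water-filled junctions touch, but droplets in such layers seem to swap sooner, judging only from unmeasured stills and indirect fitting. The classical cutoff will give you the right trend with packing and the wrong yield values.

Measure the packing fraction φ and droplets per unit area ρ in every movie. Track droplets, plot the share of shear taken up by shape change against elongation along the shear, and read the yield elongation where that share is 0.5.

Then fit α in the cutoff ℓ = α√((1−φ)/ρ) to those elongations. Expect about 4, against the classical 2. Keep ℓ√ρ below 0.3, where simulations start failing. For α = 4 that works out to φ above roughly 0.995, so reaching your packings means extrapolating.

The fit can hide other model errors. Unless much faster imaging shows contacts collapsing before their junctions meet, report your α as a calibration.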